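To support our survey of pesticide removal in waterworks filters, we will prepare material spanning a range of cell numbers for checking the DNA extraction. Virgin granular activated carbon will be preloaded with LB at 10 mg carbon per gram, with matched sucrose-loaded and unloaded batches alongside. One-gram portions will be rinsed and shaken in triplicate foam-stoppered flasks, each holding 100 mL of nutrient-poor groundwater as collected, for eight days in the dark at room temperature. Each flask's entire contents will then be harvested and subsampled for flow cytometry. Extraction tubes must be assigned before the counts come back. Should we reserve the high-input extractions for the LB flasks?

Let's start with what each flask can grow. A gram of loaded material brings up to 10 mg of substrate carbon, whereas 100 mL of nutrient-poor groundwater probably supplies only micrograms that are assimilable. At roughly ten million cells per microgram of carbon consumed, we might expect tens of millions of cells in an unloaded flask. Untreated groundwater supplies the inoculum, and eight days gives it time to respond.

Our main worry is that virgin activated carbon holds substrate tightly, some of it in pores bacteria cannot enter, while rinsing removes the loosest fraction. But LB is a mixture with a wide range of affinities, and consumption keeps drawing reversibly bound material back into solution. If just 1% of the load became available, we would have 100 micrograms, enough for around a billion cells. That fraction is a guess, but it shows how nearly complete the sequestration would have to be to erase the advantage over unloaded carbon.

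Could sucrose win instead? It may desorb more readily, but it brings no nitrogen or phosphorus, so growth depends on what the water and granules supply. LB brings peptides and phosphorus-containing compounds from yeast extract, some of which should survive the rinse. We don't have the water's analysis, and stray nutrients could narrow the gap, but in nutrient-poor water we would expect sucrose cultures to hit a mineral limit early.

Oxygen shouldn't reverse the order, since the flasks are shaken and foam-stoppered, and darkness excludes algal growth. Nor does it matter much whether cells grow attached or suspended, because we harvest everything. Attachment does matter for counting, as cells left on granules will escape the cytometer while still contributing DNA.

The risk of misassigning the tubes looks small, so yes, we should reserve the high-input extractions for the LB flasks, taking care to detach cells from the carbon before counting.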